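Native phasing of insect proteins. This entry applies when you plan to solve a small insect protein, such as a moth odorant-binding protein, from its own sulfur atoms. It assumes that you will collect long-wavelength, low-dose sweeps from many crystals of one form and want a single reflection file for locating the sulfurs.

1. Gather every unmerged sweep, because sets with no visible anomalous signal can still contribute.
2. Combine them with phenix.scale_and_merge. For Ric-8A with little radiation damage, this delivers roughly nine-tenths of the sulfurs, while nearly default AIMLESS delivers almost none.
3. Check the half-set anomalous correlation and test SHELXD sites by density modification, since the benefit may not carry over to insect proteins.
4. Postpone discarding crystals or collecting again until this is done, because the signal may already be in your files.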